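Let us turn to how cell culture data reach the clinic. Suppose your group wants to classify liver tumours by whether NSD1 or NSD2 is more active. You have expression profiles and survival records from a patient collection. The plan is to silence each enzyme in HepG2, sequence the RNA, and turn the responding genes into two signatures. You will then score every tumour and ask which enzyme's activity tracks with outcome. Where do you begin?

Confirm that your own cells express both enzymes before you commit a single library. Take control RNA-seq, express each gene as parts per million of the protein-coding total, and put TBP beside it. Anything below about one should worry you. Then do RT-qPCR and a western on your stock, with an expressing line for comparison.

Why bother, for enzymes this widespread? Because HepG2 has at least about a hundred times less NSD1 message than TBP, and TBP is itself modestly expressed. You may still get a gene list, but it will probably consist of off-target responses and noise. Now imagine that the siRNA happens to slow growth. Your signature fills with proliferation genes, those genes track survival, and you credit NSD1 with an association it had no part in. Adding patients cannot repair that.

Yes, NSD1 phenotypes have been described in HepG2, and low RNA does not exclude some protein. That is why you blot. If you detect nothing, build that signature in another liver line that passes these checks, and validate it by rescue before scoring any tumour.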